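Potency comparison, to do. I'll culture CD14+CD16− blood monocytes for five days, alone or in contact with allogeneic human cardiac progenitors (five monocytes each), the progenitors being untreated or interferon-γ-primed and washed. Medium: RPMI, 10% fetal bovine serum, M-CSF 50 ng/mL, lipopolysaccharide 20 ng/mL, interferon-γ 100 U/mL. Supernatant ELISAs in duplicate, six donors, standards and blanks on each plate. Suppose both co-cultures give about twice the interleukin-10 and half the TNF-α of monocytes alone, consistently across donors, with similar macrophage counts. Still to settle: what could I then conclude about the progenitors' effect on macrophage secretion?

If I ended up wrong despite good standards and blanks, the likeliest blind spot would be attribution, since an ELISA cannot tell which cell made or removed a cytokine. Could the progenitors supply the extra interleukin-10? At one per five monocytes, each would need to make roughly five times as much as a stimulated macrophage, unless they greatly expanded. Human stromal-type cells generally make little or none, so that seems unlikely.

Could they instead remove TNF-α, or mask it with shed receptors? They would have to hide half the output of lipopolysaccharide-stimulated macrophages, and that would still leave the interleukin-10 rise unexplained. Some loss is possible, but altered macrophage secretion explains both changes more simply, and similar counts argue against a difference in survival. Progenitor-only wells in the same medium, with and without a TNF-α spike, would check both possibilities.

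I also notice that my untreated progenitors spend five days in 100 U/mL interferon-γ, enough to prime them during the assay. That limits what the similarity between the two co-cultures means, although it leaves the comparison with monocytes alone intact.

I could reasonably conclude that the progenitors shift macrophage secretion towards an anti-inflammatory profile under these conditions, with about twice the accumulated interleukin-10 and half the TNF-α. Pre-priming adds no evident benefit in this medium, but I could not say that interferon-γ is dispensable, or that contact is required.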